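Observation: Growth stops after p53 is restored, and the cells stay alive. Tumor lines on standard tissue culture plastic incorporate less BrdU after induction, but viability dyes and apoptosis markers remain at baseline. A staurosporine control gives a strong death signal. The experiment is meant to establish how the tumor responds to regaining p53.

Possible cause: Monolayer culture can conceal p53-driven apoptosis while leaving arrest visible. The positive control shows only that the assay detects death from a different trigger.

Remedy: Before concluding "arrest only," repeat with 3D culture as the main experiment and plastic as the comparison. Suspend several independent lines in cold Matrigel and medium at 3:2, solidify at 37°C, and overlay with medium. Start inducer or vehicle about two days later, including cells without the inducible construct.

After 72 hours, apply calcein AM and ethidium homodimer directly to the gels, since recovering cells can discard dead ones. Divide dead cells by total cells at several depths. Stain duplicate gels for cleaved caspase-3, and measure BrdU separately.

Interpretation: A rise over vehicle in both death readouts indicates apoptosis, provided it is not restricted to large colony cores. If only the gels show it, present both results labeled by format.

Limits: Support comes from Kras-driven mouse lung tumors, and reports elsewhere conflict. Some cells die readily on plastic, so verify the difference in your own system.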